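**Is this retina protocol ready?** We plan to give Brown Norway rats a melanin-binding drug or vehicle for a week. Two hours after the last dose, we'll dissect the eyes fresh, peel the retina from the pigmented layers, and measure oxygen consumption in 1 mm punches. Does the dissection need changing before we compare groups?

**Best answer:** You're accepting an awkward preparation to spare the sample a harsh treatment. That's often needless, because what an assay detects can outlast the cells. Tuberculosis DNA, for instance, can be sequenced after an alkaline extraction that ought to leave it unusable.

If you were assaying the drug itself, I'd suggest sampling the fluids in place and fixing for 90 minutes in 10% formalin. In pigmented rats, that reduces carryover of drug-laden pigment with surprisingly little drug loss.

But this depends on having something durable to detect. Respiration needs working mitochondria, and fixation stops them. Fresh dissection is right for your measurement, so run it as written.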